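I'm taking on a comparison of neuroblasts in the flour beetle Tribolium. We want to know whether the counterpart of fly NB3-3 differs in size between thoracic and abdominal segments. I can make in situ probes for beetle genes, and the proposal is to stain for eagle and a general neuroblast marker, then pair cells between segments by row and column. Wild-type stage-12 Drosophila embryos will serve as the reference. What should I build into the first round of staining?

I should add Msh to both sets of stains and compare T3 with A1 inside single embryos before pairing anything. Repeated segments need not contain the same cells, and my own reference species shows the danger. In stage-12 Drosophila, a thoracic hemisegment has five Eagle-positive neuroblasts and an abdominal one has four. The extra cell takes abdominal NB3-3's grid position, so pairing by row and column compares two different stem cells.

For the flies, the procedure is clear. I'll stain for eagle-lacZ, Msh and Deadpan, exclude NB6-4 and NB7-3 at the rear, and take the remaining Eagle-positive, Msh-negative neuroblast as NB3-3. In the thorax, it is just lateral to the Msh-positive extra cell.

That arrangement is known for the fly, and I can't assume the beetle shares its counts or marker pattern. There I'll count the eagle-positive neuroblasts separately in each region and see whether my candidate has the same msh status in T3 and A1. If it is positive only in T3, I won't accept the pairing on position. The size measurements will wait until I've made that comparison.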